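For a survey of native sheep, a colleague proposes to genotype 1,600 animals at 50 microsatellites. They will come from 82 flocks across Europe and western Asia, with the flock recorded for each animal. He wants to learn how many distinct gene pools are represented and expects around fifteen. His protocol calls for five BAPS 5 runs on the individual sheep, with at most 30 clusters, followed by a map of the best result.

The flock of every animal will be on record, and the protocol makes no use of it. Those records offer a cheap test of whether the search has done its job.

Such a test is worth having because, in large, worldwide human microsatellite datasets, BAPS 5 can miss about half the clusters under a modest maximum, even when the result falls well below that maximum. The same failure has not been established in sheep, but five runs could all fall short without anything in this protocol revealing it. I recommend the following changes.

First, he should cluster the 82 flocks as whole units, making ten runs with the maximum, K, at 30. He should save the best partition and its log marginal likelihood (logML).

Second, he should keep exactly the same animals, loci and model for the individual analysis, along with the default uniform prior. Every arrangement of flocks is an arrangement of sheep, so the scores are directly comparable. If K allows as many clusters as the flock solution contains, a lower individual score means that the search missed the optimum.

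Third, he should go on to cluster individuals, because reassigning animals can improve the flock solution. A purchased ram, for example, may belong with another flock. If his implementation accepts a starting partition, he should use the saved one at K = 30. Otherwise, he can begin with his five planned runs.

Finally, he should compare the scores, judging by logML because additional clusters can appear while the score still lags. If the best individual run matches or beats the flock score, he should map it as the best partition found. If it falls short, he should raise K into the high hundreds, beyond 800 if necessary, and draw the map once the gap has closed.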